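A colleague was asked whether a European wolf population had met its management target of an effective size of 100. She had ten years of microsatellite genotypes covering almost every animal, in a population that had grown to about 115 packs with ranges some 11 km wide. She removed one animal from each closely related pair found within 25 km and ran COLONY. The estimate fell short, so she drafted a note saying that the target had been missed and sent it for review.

Most people would start with a wide exclusion distance, as she did, reasoning that removing extra siblings can only raise the estimate. In a nearly complete sample, though, going from territory scale to 25 km can lower it by roughly two fifths, enough to reverse this verdict. The effect rests on little evidence and has no confirmed cause, so she should test it in a fresh analysis.

She should first divide the samples into five-year generations and choose a first-degree relatedness threshold, perhaps 0.45, by simulating known kin from her allele frequencies. Then comes the main correction, which is to thin those pairs only within about 11 km. She should run full-likelihood COLONY with a suitable mating system and a sample of the same order as Ne.

Next, she should tabulate estimates and sample sizes for narrower and wider distances, adding size-matched random subsamples to probe the effect of losing animals. Shifts between cutoffs say nothing about population change.

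The benchmark is Ne = (kN − 1)/(k − 1 + V/k), with N the number of territorial adults, and k and V the mean and variance of lifetime offspring establishing territories, for completed lives only. Lacking those records, she can use pack number, which suggests roughly 115. She should favour the distance that follows the benchmark in both periods, comparing with their closing years because the population grew.

For a further check, she should estimate Ne from linkage disequilibrium within local genetic groups, each fitting inside a circle whose radius is twice the local mean dispersal distance. Pooling them can understate Ne severalfold. If FST is under about 0.2, she can add the estimates and see whether the total roughly matches COLONY's.

Only then should she compare the latest estimate with 100. If its confidence interval spans the target, her note should say that the question remains open.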